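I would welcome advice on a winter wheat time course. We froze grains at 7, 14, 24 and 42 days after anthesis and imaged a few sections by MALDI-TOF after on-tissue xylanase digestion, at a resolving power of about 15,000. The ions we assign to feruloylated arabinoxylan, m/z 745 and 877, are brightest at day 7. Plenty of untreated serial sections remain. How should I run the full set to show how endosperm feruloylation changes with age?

Xylanase releases fragments with their esters still attached, and their sodium adducts appear at:

m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls.

Young wheat is heavily acetylated, giving strong ions at 743 and 875. Their M+2 isotopes fall about 0.01 Da from your targets, and separating them takes a resolving power near 70,000. These isotopes have roughly 10% of the parent intensity, while early feruloylated signal can be under 1% of nonferuloylated signal. Your day 7 brightness may therefore be mostly acetylation, which could even reverse the trend.

1. Add acetylxylan esterase to a GH11 xylanase digest, preferably at all four ages. This is the essential change. A CE6 enzyme is suitable, but verify on a feruloylated standard that yours spares ferulate. Avoid alkali, which strips both esters.
2. Treat adjacent sections with xylanase only, to map acetylation. Evidence for intermediate ages is thin, so these controls will tell you whether days 14 and 24 are affected. Include lichenase only if you also want β-glucan.
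3. Desalt the enzymes into water and apply a fine spray, beginning with about 5 U/mL xylanase at 0.3 µL/mm². Hold at 40 °C in saturated humidity for three hours. Raise the esterase dose on day 7 tissue until the ladders spaced by 42 Da disappear.
4. Spray equal xyloglucan heptasaccharide on all sections as an internal standard, because young tissue can respond nearly ten times more strongly. Then apply DHB with equimolar dimethylaniline.
5. Confirm that 743 and 875 are gone while 745 and 877 persist. If an acetylated parent survives, subtract its predicted M+2 intensity and regard small remainders as uncertain.
6. Compare feruloylated-to-nonferuloylated signal ratios across ages. Because the classes ionize differently, these show relative change rather than absolute content.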